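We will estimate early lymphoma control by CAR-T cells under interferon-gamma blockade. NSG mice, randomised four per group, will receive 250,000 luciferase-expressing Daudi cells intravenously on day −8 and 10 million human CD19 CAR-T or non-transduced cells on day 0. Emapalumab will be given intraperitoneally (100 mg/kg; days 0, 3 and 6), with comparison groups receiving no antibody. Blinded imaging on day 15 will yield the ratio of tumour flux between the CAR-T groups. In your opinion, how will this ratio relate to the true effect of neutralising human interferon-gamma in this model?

Let's ask what separates our CAR-T groups besides interferon-gamma activity. One receives roughly 2 mg of human IgG1 per dose, in mice with no antibody of their own. Could that alone alter tumour growth? Emapalumab targets a soluble cytokine, so it should not coat Daudi cells for killing, and NSG mice lack functional NK cells and lytic complement. Fc receptor occupancy could protect a CAR carrying an Fc-binding spacer, but the usual CD8 or CD28 hinges avoid this. The missing isotype control is therefore unlikely to matter much.

Next, does the imaging error cancel? Light per cell should largely divide out, since both groups carry the same line, but additive background does not. Ten million CAR-T cells is a strong dose, and if both groups reach background, we lose differences in tiny residual burdens. A substantial failure of control would still show, because surviving Daudi cells have two weeks to grow.

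We should therefore expect the ratio to reflect the effect on early control reasonably well. It will probably be near one, with both groups far below the non-transduced controls, since CD19 CAR killing relies mainly on perforin and granzymes. If both sit at background, we should report no detectable loss of control at this dose rather than a precise ratio.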